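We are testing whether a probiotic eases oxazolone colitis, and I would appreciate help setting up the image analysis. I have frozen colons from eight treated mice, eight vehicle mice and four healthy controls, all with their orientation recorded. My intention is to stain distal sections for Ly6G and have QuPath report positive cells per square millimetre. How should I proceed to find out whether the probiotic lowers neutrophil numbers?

Change the stain before you cut. Absorptive cells of the mouse distal colon express Ly6G themselves, even without inflammation, and could account for most of your detections. A probiotic that protects them might appear to worsen infiltration. Isotype controls and tighter thresholds cannot remove real expression, and subtracting healthy values fails because colitis can expand or destroy this population.

1. Combine neutrophil elastase with EpCAM and DAPI. Myeloperoxidase is an alternative, though it also labels some monocytes. Do not depend on S100A8 or lipocalin-2 alone, because inflamed epithelium can make both.
2. Try the panel on healthy proximal, healthy distal and colitic sections. If you add Ly6G, expect strong epithelial staining distally and little or none proximally. The evidence comes from limited work in female BALB/c mice, so check the pattern with your strain, clone and fixation.
3. Take all study sections at one fixed distance from the anus, so that regional differences do not become group differences.
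4. Have QuPath classify epithelium first. Call a cell a neutrophil only if it is EpCAM-negative and elastase-positive. This rule makes the biggest difference to your answer. Examine a subset for ring-shaped or lobed nuclei.
5. Count neutrophils in crypt abscesses and within the epithelium by eye, because touching cells share signal. Should you end up with Ly6G alone, limit the software to lamina propria and submucosa.
6. Sum the neutrophils for each mouse and divide by the total length of muscularis mucosae examined. Your proposed area denominator would dilute counts in oedematous tissue.
7. Audit the output, since this counting scheme has not been benchmarked. Healthy controls should come out close to zero. If detections form continuous lines along the surface or crypts, revisit the epithelial classification.

Then compare the per-mouse values between probiotic and vehicle. Wherever a figure shows a band of epithelial Ly6G, identify it in the legend as distal colonocytes.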